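What does it cost to tell a model something you don't know? In muscle MRI, you can tell it how fast water diffuses without barriers. Choose too high a speed, and it explains the slower movement it sees by shrinking the fibres.

In enzyme work, you can tell it how strongly a flavin radical absorbs light. If a bound protein makes the radical fainter, possibly by shielding it, the fit undercounts radicals. Each time, your mistake comes back disguised as a measurement.

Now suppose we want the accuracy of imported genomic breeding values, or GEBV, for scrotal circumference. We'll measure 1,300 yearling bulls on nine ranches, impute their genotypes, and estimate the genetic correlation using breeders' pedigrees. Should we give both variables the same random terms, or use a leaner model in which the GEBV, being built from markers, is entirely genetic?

The leaner model supplies an answer we haven't checked, so its remaining estimates must accommodate it. Our assumed speed, or brightness, is a zero residual. Stray genotype noise should then pad the genetic variance and make the equation look worse. Unlike those examples, we also have an opposing risk, since ignoring positive residual covariance should make it look better. Both are predictions from theory, and you can't count on cancellation.

Choose the first model. With imputed genotypes and recorded pedigrees, GEBV heritability can come out around 0.4. Estimate both residual variances and, because these bulls provide both observations, their covariance. Start the GEBV residual at a twentieth of its variance or more, and fix it near zero only if the fit takes it there.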